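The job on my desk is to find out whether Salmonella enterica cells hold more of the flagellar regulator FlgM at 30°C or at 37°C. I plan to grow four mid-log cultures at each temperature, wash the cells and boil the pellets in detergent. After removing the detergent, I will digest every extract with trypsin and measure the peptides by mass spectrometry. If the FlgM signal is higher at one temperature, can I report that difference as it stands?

A hasty write-up could dismiss a real difference as a trypsin effect, just because it involves FlgM. The association comes from surface shaving, in which a protease clips proteins from living cells. When live Salmonella enterica is briefly shaved with trypsin, FlgM turns up in the treated sample in some strains and goes undetected in the no-trypsin control, even once that control is digested. The cause is unsettled, and subtracting such a control cannot place a protein on the surface.

My cells, though, will be boiled before they meet the enzyme. Nothing will be alive to respond to it, and there will be no intact surface to clip. Every extract also gets the same handling, so I have no untreated partner to subtract. Whatever explains the shaving result, it has no bearing on this comparison.

I will digest equal amounts of protein, randomise the run order, normalise the intensities and compare log FlgM abundance across the independent cultures. Then I will report the fold change in cell-associated FlgM with its confidence interval.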